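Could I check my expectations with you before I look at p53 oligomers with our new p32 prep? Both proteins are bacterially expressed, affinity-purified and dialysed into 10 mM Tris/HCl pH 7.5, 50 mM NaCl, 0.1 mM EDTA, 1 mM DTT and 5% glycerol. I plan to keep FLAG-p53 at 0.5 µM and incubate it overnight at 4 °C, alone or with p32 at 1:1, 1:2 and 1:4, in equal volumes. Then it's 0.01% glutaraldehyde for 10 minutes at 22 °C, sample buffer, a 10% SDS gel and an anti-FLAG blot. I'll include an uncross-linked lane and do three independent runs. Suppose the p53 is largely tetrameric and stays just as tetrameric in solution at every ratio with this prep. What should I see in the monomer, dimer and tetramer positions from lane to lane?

Let's start with what glutaraldehyde cross-linking was built for: purified, soluble oligomers with neighbouring lysines, dilute enough to avoid chance links, with reagent to spare. Our p53 fits the first requirements, so could p32 use up the reagent? We have about 1 mM glutaraldehyde, while 2 µM p32 brings only a few tens of micromolar amines. We would need roughly tenfold more to compete seriously.

The method also prefers a buffer without amines or thiols, and ours has 10 mM Tris and 1 mM DTT. These will reduce efficiency, but Tris is a hindered amine, mostly protonated at pH 7.5, and links within a tetramer benefit from proximity. With identical buffers and equal volumes, we pay the same penalty in every lane.

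Could p32 become linked to p53? If it binds, we might see some shifted FLAG signal, but chance capture should be slight at these concentrations.

So we should see essentially the same pattern at every ratio: tetramer around 200 kDa, with some dimer near 100–110 kDa and monomer near 53 kDa from incomplete cross-linking. The tetramer should not progressively give way to monomer as p32 rises. Our uncross-linked lane should show almost entirely monomer, because SDS separates the subunits.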